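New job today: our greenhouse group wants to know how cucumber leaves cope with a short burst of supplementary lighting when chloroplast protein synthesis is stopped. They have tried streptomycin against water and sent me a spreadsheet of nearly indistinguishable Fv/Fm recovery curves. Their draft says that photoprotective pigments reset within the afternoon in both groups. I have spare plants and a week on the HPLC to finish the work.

Photosystem II efficiency and xanthophyll composition can recover at different speeds. With streptomycin present, zeaxanthin may disappear more slowly although Fv/Fm keeps pace with the controls. So the spreadsheet cannot support that sentence, and I cannot rescue it by pointing to the epoxidase's nuclear gene. The drug seems to act indirectly, perhaps through interrupted repair.

My priority is a pigment time course for each group. I'll infiltrate dark-adapted leaves for an hour with 3 mM streptomycin or water, then expose them for 30 minutes to 1,000 µmol photons m⁻² s⁻¹ at 20°C. Recovery will be at 10–20 µmol photons m⁻² s⁻¹, because darkness would itself hold the enzyme back.

I'll collect tissue before and immediately after exposure, then hourly for four hours. Each piece gets five dark minutes, an Fv/Fm reading and liquid nitrogen. HPLC will give me violaxanthin, antheraxanthin and zeaxanthin for DEPS = 100 × (Z + 0.5A)/(V + A + Z).

If both groups peak together and the treated one comes down late, the draft must change. I need to distinguish about ten percentage points, so a pilot will set my replicate number. The evidence behind that expectation is slim, and cucumber may differ.

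Three checks remain. For uptake, I'll give spare leaves eight hours at 2,000 µmol photons m⁻² s⁻¹ and 4°C and follow them for 16 hours. Streptomycin should prevent Fv/Fm recovery. Cucumber is chilling-sensitive, so I'll ease the stress if the water controls cannot recover either.

For direct inhibition, I'll follow epoxidation with and without the drug in thylakoids from preilluminated leaves.

For protein loss, I'll blot the epoxidase and D1 against PsbS and the large Rubisco subunit. That needs whole-leaf extracts, as membranes alone could miss about half the enzyme. I won't assume degradation, which is established only for severe stress in the cold.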